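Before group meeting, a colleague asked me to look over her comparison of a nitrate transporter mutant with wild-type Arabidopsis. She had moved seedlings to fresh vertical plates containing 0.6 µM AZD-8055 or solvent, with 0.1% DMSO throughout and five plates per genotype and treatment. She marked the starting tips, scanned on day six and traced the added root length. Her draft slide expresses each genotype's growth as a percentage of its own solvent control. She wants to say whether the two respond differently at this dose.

A root's total extension is the sum of its daily growth, so it reflects drug sensitivity well when inhibition stays steady. Trouble comes when inhibited days are added to days of recovery. Rapamycin or WYE-354 at about 10 µM can lose their effect on solid medium within two days, possibly through precipitation, though the evidence is limited. With those compounds, one would mark tips daily, divide each increment by its same-day control and compare genotypes before recovery.

Her plates contained AZD-8055, whose inhibition is sustained. The day-six measurement is therefore appropriate, and she has no reason to repeat the experiment with daily marks. Her dose is also sensible, since it roughly halves wild-type growth and leaves room to see either a stronger or a weaker response.

I recommended finishing the standard analysis as follows.

1. Keep the lengths traced from the transfer marks, with each root labelled by genotype, treatment and plate.
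2. Keep the percentages, calculated as 100 × mean treated growth / mean solvent growth within each genotype. They allow for any growth defect the mutant has without the drug.
3. Add confidence intervals based on variation among plates, including the controls, because neighbouring seedlings share their conditions.
4. Fit log added length to genotype, treatment and their interaction, including plate as a random effect.
5. Base the answer on the interaction and its confidence interval. Back-transformed, it gives the ratio of the two genotypes' relative growth, with 1 meaning an equal proportional response.
6. Show the individual plate means on the slide, and state the dose and duration.

This answers the question she asked. If she later wants to claim a shift in TOR sensitivity, she should run AZD-8055 from roughly 0.03 to 10 µM and compare the concentrations that halve growth. The same endpoint will serve there too.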